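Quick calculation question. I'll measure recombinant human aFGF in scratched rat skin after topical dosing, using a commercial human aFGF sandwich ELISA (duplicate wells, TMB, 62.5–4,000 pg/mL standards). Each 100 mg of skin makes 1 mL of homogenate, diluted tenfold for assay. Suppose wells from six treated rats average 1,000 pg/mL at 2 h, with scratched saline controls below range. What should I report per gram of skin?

Let's work backwards from the well to the skin. Our reading of 1,000 pg/mL sits comfortably within the standards. Taking that as the concentration in the well, we multiply by ten to get 10,000 pg/mL, or 10 ng/mL, in the homogenate. We made 1 mL, so we have 10 ng in total, and that came from 0.1 g of skin.

Before we attribute it to the dose, we should ask whether the rat's own aFGF contributes. The rat and human proteins are very similar, so a human kit could detect both, and injury can release the endogenous protein. Our scratched saline controls address that directly. Processed the same way, they read below 62.5 pg/mL, equivalent to less than 6.25 ng/g. That is at most about 6% of the treated signal, too little to change our reading, and we shouldn't subtract a value extrapolated below the curve.

We should also ask whether the assay sees everything in the tissue. Because aFGF binds heparan sulfate, some may stay with the debris, and the antibodies may recognise protein that is no longer active. Those points would matter if we claimed total delivery or potency. Here they only determine how we label the number, and we have no measured recovery that would justify a correction.

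So we write 1,000 pg/mL × 10 × 1 mL ÷ 0.1 g = 100,000 pg/g. We report a mean of 100 ng of immunoreactive aFGF per gram of wet skin at 2 h, with the standard deviation across the six rats, and list the saline controls as below the quantification range, at less than 6.25 ng/g.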